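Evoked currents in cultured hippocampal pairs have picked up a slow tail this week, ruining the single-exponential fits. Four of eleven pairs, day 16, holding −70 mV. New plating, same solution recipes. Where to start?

Start by overlaying single sweeps from the four affected pairs. My bet is that the new plating is denser or more mature, so the spike recruits other neurons or produces more asynchronous release. Both average into a smooth tail, but individually, polysynaptic input appears as jittery, all-or-none bumps and asynchronous release as scattered minis.

For bumps, raise calcium and magnesium to about 4 mM each to suppress recruitment, and plate more sparsely next time. For scattered minis, stimulate every 15 to 20 seconds and check the presynaptic internal's EGTA.

If single sweeps are smooth, try 50 µM D-AP5. A large NMDA tail at −70 mV suggests too little magnesium, so remake the external from fresh stocks, since the same recipe can still give a bad batch. Next try 10 µM gabazine, watching for bursting. Losing only the tail suggests a recruited interneuron, while losing everything means the presynaptic cell was GABAergic.

If the rise and the minis have slowed too, suspect filtering. Compare series resistance and capacitance with last week's, and aim for access below 15 MΩ.

For the data you already have, report charge or a weighted time constant from two exponentials, leaving polysynaptic pairs out of the kinetics. If recruitment persists, record at days 12 to 14 or use two-neuron microislands.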